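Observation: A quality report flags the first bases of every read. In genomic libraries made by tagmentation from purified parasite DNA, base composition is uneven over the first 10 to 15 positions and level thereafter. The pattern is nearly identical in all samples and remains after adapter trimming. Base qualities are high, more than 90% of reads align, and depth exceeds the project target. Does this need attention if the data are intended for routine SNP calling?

No, this needs no attention. It is the normal signature of tagmentation: the Tn5 transposase has a mild sequence preference at its insertion sites, and because every read begins at one, the first 10 to 15 positions show the same uneven composition in every sample. The report flags it because it expects random starting points.

Those bases are real genomic sequence, which is why adapter trimming leaves them in place. Cropping them would tidy the plot, but would discard good data without changing where the reads start.

Carry on with your usual duplicate marking, SNP calling and filtering. A line in the QC record noting expected Tn5 insertion bias should save anyone querying it later.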